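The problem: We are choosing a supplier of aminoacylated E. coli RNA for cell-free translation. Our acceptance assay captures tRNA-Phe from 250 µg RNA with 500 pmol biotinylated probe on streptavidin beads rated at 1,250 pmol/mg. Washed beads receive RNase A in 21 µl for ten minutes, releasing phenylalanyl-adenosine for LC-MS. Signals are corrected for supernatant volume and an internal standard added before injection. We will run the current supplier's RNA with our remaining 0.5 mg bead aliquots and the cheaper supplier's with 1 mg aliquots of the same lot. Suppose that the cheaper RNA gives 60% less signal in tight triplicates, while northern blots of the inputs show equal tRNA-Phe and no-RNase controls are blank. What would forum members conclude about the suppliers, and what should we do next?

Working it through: The tempting reading is that the cheaper RNA is poorly charged, since equal tRNA-Phe gives less phenylalanyl-adenosine. Supplier and bead mass change together, however, so that reading requires the extra beads to be harmless.

Capacity does not explain the result. The two aliquots nominally bind 625 and 1,250 pmol, both above the 500 pmol of probe, and any shortfall would penalise the current supplier. Differences in recovered liquid are largely handled by the volume correction, while the internal standard covers ion suppression and injection. Blank no-RNase controls show that the signal depends on digestion, but say nothing about its completeness.

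That leaves events on the beads before the standard is added. Doubling the beads doubles the surface in only 21 µl, while nominally unoccupied binding capacity rises from 125 to 750 pmol. Phenylalanyl-adenosine has two aromatic groups and a partly protonated amine, so it could adsorb and be discarded with the pellet. RNase A is known to be a basic, readily adsorbed protein, and a thicker slurry could also slow a ten-minute digestion. Either effect would lower the cheaper supplier's signal reproducibly, so tight triplicates offer no protection, and input northerns would miss both.

The size of the drop is worth checking. Simple partitioning onto twice the surface can at most halve recovery, slightly short of the observed loss. A 60% fall would need something more, such as binding that tracks unoccupied streptavidin, impaired digestion or a real charging deficit. The beads could thus account for much or all of the gap, although they are not proven responsible. The aminoacyl ester is labile, and a poorer product remains credible.

No supplier ranking is justified yet. The next run should test both RNAs side by side at 0.5 mg, obtained by splitting the well-resuspended 1 mg aliquots, and include the current RNA at 1 mg to measure the bead effect directly. If the gap persists at matched bead mass, the current supplier stays. If it closes, the cheaper RNA passes.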